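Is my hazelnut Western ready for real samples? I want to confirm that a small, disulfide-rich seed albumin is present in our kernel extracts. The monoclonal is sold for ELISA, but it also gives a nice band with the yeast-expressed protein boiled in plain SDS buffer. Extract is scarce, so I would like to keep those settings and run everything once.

First run one extract both with and without 75 mM DTT, heating at 95 °C for 10 minutes, and adopt whichever condition reveals the hazelnut protein. Your yeast standard cannot make that choice for you. In peanut, monoclonal 1C4 recognizes non-reduced recombinant Ara h 2, yet can overlook the natural protein from roasted nuts entirely until it is reduced. ELISA performance and abundant disulfides are therefore poor grounds for skipping reductant. That behavior may not extend to your antibody, and some monoclonals need intact disulfides, which is why both lanes matter.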